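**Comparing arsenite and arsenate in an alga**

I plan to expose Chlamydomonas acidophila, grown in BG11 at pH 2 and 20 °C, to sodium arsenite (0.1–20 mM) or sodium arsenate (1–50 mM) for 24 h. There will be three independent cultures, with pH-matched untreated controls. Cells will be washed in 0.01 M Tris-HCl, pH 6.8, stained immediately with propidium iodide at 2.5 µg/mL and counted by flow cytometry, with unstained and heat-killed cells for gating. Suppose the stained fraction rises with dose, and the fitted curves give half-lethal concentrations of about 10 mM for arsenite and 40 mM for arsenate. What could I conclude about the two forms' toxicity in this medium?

We have a fourfold gap, so let's ask what besides arsenic toxicity could produce it. First, both salts consume acid. Medium at pH 2 holds only roughly 10 mM free acid, which the upper doses of sodium arsenite or disodium arsenate could neutralize. That would matter, but the plan matches pH between treatments and controls. We should achieve that by bringing the dosed media to pH 2, since letting controls follow a drifting pH would compare the two forms under different conditions.

Next, could washing an acidophile at pH 6.8 make it leaky? This alga keeps its cytoplasm near neutrality and tolerates a broad external pH range, and we stain immediately. The untreated cells get the same wash, so appreciable damage would show up there. A brief shared wash is unlikely to create two dose responses this far apart.

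Finally, 40 mM arsenate brings roughly 80 mM sodium if we use the disodium salt. That could add some osmotic stress, which a matched sodium salt control would measure. However, extra killing at those doses would make arsenate look more toxic and narrow the gap, so it cannot explain the ranking.

We can conclude that arsenite is about four times as acutely toxic as arsenate per mole added in this BG11 at pH 2, judged by loss of membrane integrity after 24 h at 20 °C. We should report the phosphate concentration, because phosphate competes with arsenate for uptake and the ratio may differ in other media. The values of 10 and 40 mM describe short-term lethality, and growth may well be inhibited at lower concentrations.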